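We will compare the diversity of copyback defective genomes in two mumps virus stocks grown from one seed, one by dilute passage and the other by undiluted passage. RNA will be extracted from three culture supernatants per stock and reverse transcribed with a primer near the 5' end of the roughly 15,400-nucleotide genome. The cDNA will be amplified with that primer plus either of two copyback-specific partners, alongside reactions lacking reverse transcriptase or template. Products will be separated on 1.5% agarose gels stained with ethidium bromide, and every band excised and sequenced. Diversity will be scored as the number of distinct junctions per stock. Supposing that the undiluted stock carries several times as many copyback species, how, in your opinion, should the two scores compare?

Copyback PCR uses primers that point the same way on the standard genome and face each other only when the polymerase has copied back. A species is detected only if it retains both sites and gives a product short enough to amplify. Two pairs therefore sample a limited range of junctions, and even an abundant species can be invisible. Within that range, short products outcompete long ones and similar sizes merge on the gel.

Using the same primers for both stocks does not cancel this bias, because each stock can accumulate different junctions, and a crowded reaction loses more species to competition. Replicates will repeat the same omissions.

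I would expect a handful of junctions per stock. The undiluted stock may score higher, but the several-fold difference is likely to be compressed and could vanish, so similar scores would not show similar diversity. Compare the stocks by deep, randomly primed RNA sequencing, count junctions at matched viral read depth, and use targeted PCR to confirm selected species.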